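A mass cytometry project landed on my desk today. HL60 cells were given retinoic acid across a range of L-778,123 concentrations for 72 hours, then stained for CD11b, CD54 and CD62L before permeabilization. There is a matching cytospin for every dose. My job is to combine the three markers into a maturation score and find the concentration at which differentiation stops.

What would my score actually measure? The antibodies went onto intact cells, so all three channels depend on proteins reaching the surface. Leaving this drug in suppresses all three, probably through impaired trafficking, even as differentiation continues. The cytospins offer no safeguard, because lobulation is lost too. I could fit a convincing curve to a block that does not exist.

I need RNA at each dose, with matching drug-only wells, untreated cells and a retinoic acid plus vehicle control. I will measure Day 3 ITGAM, ITGB2 and JAML, check that my reference holds steady, and plot 2^(−ΔΔCt) relative to untreated cells. Wherever the panel tracks the induced control and clearly exceeds the uninduced wells, I will count the program as active. Only doses that abolish induction in living cells qualify as blocking. There is no established cutoff, so borderline doses need independent repeats.

I will also request a parallel series with 5 µM retinoic acid, washed free of both agents after 24 hours. Surface markers and respiratory burst at 72 hours would back up the RNA, however round the nuclei remain.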